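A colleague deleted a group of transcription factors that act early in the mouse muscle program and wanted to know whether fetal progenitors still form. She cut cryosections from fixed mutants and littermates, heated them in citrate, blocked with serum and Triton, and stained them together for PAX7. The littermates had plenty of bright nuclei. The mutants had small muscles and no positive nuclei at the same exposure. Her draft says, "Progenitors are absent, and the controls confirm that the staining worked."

The controls confirm only that the stain detects normal amounts of PAX7. Deleting upstream regulators may leave each progenitor with less protein, so a surviving population can fall below detection and read as zero. Processing the slides together does not prevent this.

What matters most is to establish sensitivity in the mutant itself. She should choose adjacent mutant sections that contain muscle and compare citrate alone, acetone alone and both, each with a no-primary control.

1. Rehydrate 10–12 µm sections of lightly fixed tissue in PBS.
2. For the citrate conditions, heat in pH 6 citrate at 95°C for 15 minutes and cool for 20 minutes.
3. For the acetone conditions, immerse in acetone at −20°C for 10 minutes, then air-dry for 10 minutes. This step can reveal weak PAX7 that citrate and Triton miss.
4. Block in 5% horse serum with 0.5% Triton for 1–3 hours at room temperature.
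5. Apply primary antibody overnight at 4°C, wash, and apply secondary for 45–60 minutes at room temperature.
6. Select the treatment giving the clearest specific nuclear signal in the mutant, and use it on both genotypes.

Before accepting any zero, she should show that this protocol finds mutant progenitors at a stage or site where they persist. She should stain for myosin and express counts per muscle area, since a region without muscle cannot test sensitivity. MYOD, myogenin or a lineage reporter will help show whether cells differentiated or merely lost PAX7. Number and intensity should be reported separately, with intensities compared only under identical processing.

The evidence for acetone is thin, and whether it should replace or supplement citrate is unsettled, which is why she needs her own comparison. It can also damage other epitopes and fluorescent reporters.

For now, her draft should read, "No PAX7-positive cells were detected under these conditions."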